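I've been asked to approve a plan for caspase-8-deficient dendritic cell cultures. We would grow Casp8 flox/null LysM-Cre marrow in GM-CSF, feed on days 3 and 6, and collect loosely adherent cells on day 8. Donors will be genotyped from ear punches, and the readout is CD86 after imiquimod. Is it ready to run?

What bothers me is the stretch of proliferation between a damaging alteration and its assessment. Any cells without the damage get days to multiply. Something similar probably happens in T cells carrying an HIV reporter: those expressing it fall behind, so late samples overrepresent silent copies.

My disadvantaged cells would be progenitors that lose their only Casp8 allele while they still need it. Cells that never excise could replace them, and unchanged CD86 would then tell me nothing. Ear DNA wouldn't reveal this.

So I won't approve it yet. In macrophage cultures, flox/null marrow in L929 medium can fail, whereas flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF can give deleted cells without necroptosis rescue. Later loss is only the proposed reason, and findings are mixed across labs. For GM-CSF cultures I have just a suspicion, and since LysM-Cre largely spares dendritic cells in vivo even with two floxed alleles, I may need CD11c-Cre instead. I'll request flox/flox donors and Cre-negative littermates, grow some marrow in that M-CSF recipe as a benchmark, and test both harvests by PCR and immunoblot before measuring CD86.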